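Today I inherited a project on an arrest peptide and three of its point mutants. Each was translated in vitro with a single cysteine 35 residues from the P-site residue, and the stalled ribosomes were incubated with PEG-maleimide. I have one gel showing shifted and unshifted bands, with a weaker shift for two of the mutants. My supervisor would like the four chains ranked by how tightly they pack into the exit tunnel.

My first impulse is to call the weak labellers the most compact, but this gel cannot support that. Even cysteines outside the ribosome label incompletely, and their plateau depends on the construct. An extended chain can level off at little more than half the value of a compact one. If position 35 is already outside, my ranking could come out backwards. For now I can report only accessibility.

What I need is the place where each chain's labelling falls away from its own plateau.

First, I will make single cysteines at about 20, 25, 30, 35, 40 and 45 residues in all four backgrounds, extending any series that lacks a protected floor or a flat outer region.

Next, I will label the isolated complexes identically with 1 mM of 5 kDa PEG-maleimide for two hours on ice, quench, and precipitate the peptidyl-tRNA. Background-corrected bands give f = shifted/(shifted + unshifted).

Then I will divide each f by that construct's plateau and record the interval where the ratio crosses one half. This is what I rank, because more protected residues means greater compaction. Protection ending in the low twenties suggests extension, and protection reaching the low thirties suggests compaction. Those guides rest on one peptide, so I need references of my own.

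I will include a known compact chain and an extended one, either carrying a compaction-blocking proline or cut just short of the complete arrest motif on mRNA without a stop codon. For the latter design, I must check that the complete motif held the same way keeps its boundary. Protected cysteines should also gain label after RNase release, though perhaps only to about half.

The ranking will not distinguish a short helix from diffuse compaction. I will also measure stalling separately, since an extended mutant may still arrest.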